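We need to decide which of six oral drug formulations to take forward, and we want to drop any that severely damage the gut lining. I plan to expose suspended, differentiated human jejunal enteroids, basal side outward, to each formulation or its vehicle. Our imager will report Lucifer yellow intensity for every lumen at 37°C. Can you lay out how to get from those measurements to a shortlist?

The usual approach is to reject formulations that give many bright lumens, but intact enteroids of this type accumulate Lucifer yellow. You could discard a harmless candidate that way. Since the behavior is not consistent between labs, establish your readout on untreated material before ranking anything.

1. Check polarity on a fixed aliquot with an actin or ZO-1 stain. Exclude the small, round, thin-walled, stem-like enteroids, whose barriers are reportedly inadequate.
2. Incubate live aliquots for 30 minutes at 37°C in DMEM F12 containing 100 µM Lucifer yellow, with gentle agitation.
3. Remove the dye with three washes of calcium-containing medium. Otherwise, continued entry could make a leaking enteroid look sealed.
4. Log the percentage of bright lumens. Hold them at 37°C and read their intensity against local background 30, 60 and 90 minutes after adding dye.
5. In parallel, treat a loaded aliquot with 2 mM EDTA for 30 minutes. If it dims while untreated lumens stay bright, use retention. If untreated lumens also fade, investigate leakage or bleaching before screening.
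6. If many lumens are dark, image a separate aliquot in dye before and after EDTA. If they stay dark and fill only after EDTA, use exclusion.

The shortlist depends most on that choice. For a retention screen, apply the formulations to loaded, washed enteroids and compare their dye loss with vehicle and EDTA samples imaged on the same schedule. Analyze only lumens that started bright, because the others may have failed to load or emptied in the washes. For an exclusion screen, leave the dye in the bath and compare filling.

Retention detects gross disruption, so passing it does not show that a formulation causes no mild injury. For your purpose, drop the candidates that cause clear dye loss relative to vehicle, or clear filling if your controls selected exclusion, and advance the rest.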